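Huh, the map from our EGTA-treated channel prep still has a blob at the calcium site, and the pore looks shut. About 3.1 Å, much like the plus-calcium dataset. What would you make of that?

My best bet is that calcium is still bound, since a tight site can survive EGTA treatment. If calcium drives desensitization, that state can bind it far more tightly than the activation curve suggests. A shut pore fits either an apo or a calcium-bound desensitized state, and at 3.1 Å the blob could also be sodium or water.

- Compare both datasets at matched resolution, checking the half maps. Unchanged coordinating side chains and similar relative density favor calcium, while rearranged ligands and weaker density favor another occupant.
- Calculate free calcium in the final sample, including additives, since even 1 nM may be too much. EGTA weakens sharply below pH 7.
- Try focused classification without alignment to look for mixed occupancy.

For the next prep, use 5 mM EGTA at pH 7.5 to 8 from lysis onward. If the blob persists, a site mutant is the best test. Meanwhile, call the structure "EGTA-treated" rather than "apo."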